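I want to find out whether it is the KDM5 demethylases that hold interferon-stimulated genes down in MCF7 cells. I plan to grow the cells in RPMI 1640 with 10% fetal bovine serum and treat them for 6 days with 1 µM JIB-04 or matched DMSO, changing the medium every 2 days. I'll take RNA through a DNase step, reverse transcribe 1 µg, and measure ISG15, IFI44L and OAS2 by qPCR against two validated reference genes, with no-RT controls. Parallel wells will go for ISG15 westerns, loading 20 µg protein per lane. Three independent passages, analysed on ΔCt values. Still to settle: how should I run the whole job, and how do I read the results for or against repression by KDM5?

I first compare the dose with the targets. JIB-04 inhibits KDM5A at roughly 0.2 µM in enzyme assays, but also KDM4 and KDM6 enzymes at roughly 0.3–1 µM. Cellular potencies differ, but that margin is too narrow for 1 µM to single out KDM5.

Then I compare timescales. Growth inhibition in sensitive cancer lines occurs at roughly tens to hundreds of nanomolar within a few days, so by day six I expect arrested or dying cells. DNA damage could induce these genes, while failing transcription could hide induction. Equal RNA and protein loading would conceal the cell loss.

As planned, neither result would decide the question. I would substitute KDM5-C70, titrated around 1–5 µM, with CPI-455 as a second chemotype, and separately deplete KDM5A, B and C, including B and C together. Keep your feeding schedule, qPCR and westerns, keep cultures subconfluent, and sample on days three and six, adding cell counts, γH2AX and H3K4me3, with H3K9me3 and H3K27me3 for selectivity. Induction by both selective inhibition and depletion in healthy cells, reversed by wild-type but not catalytically dead rescue, supports repression by KDM5 activity, possibly indirect. Flat transcripts despite raised H3K4me3, good depletion and a working interferon-β control argue against it.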